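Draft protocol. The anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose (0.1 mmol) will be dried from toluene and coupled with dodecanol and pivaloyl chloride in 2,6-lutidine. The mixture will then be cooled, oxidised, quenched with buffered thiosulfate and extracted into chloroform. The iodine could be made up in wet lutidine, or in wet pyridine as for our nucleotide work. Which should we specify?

Comments. The options differ only in a carrier liquid, but a carrier arrives in far greater quantity than the reagent that it delivers. At that abundance, incidental properties can govern the outcome. Something comparable happens in neurons bathed in gluconate in place of chloride, where the supposedly passive pH buffer determines how far vesicles acidify, probably by absorbing the few protons pumped in.

Here, a millilitre of pyridine would supply over a hundred equivalents of nucleophile. Pyridine can displace an activated phosphorus group from this sugar's anomeric carbon, producing an N-glycosyl pyridinium salt. Which stage is responsible is unsettled, so adding it at oxidation could forfeit product that the coupling had preserved, and the coupling might be blamed. Specify the hindered base throughout.

1. Couple in 1–2.4 mL of dry lutidine, with 4–5 equivalents of dodecanol and 4.5 of pivaloyl chloride.
2. Monitor by ³¹P NMR, allowing about 22 hours at room temperature, and stop on completion to spare the disiloxane.
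3. Add 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water at 0 °C, and stir for an hour.
4. Quench and purify, budgeting for a yield near 40%.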